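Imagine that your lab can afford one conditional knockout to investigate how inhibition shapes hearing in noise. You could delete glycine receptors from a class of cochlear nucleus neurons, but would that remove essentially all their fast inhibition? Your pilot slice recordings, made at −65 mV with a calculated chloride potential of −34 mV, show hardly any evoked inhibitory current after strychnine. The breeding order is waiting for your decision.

Before you sign, find out whether that flat trace means closed channels. Open channels also pass no net current at their reversal. GABA-A responses can reverse 10–15 mV away from glycine responses in the very same dialysed neuron, and as much as 30 mV or so below predicted ECl. That is just where you were holding. Your knockout might retain inhibition you never saw.

Go back and, in each neuron, evoke responses across −105 to +15 mV, first without drugs and then in strychnine. Confirm that gabazine removes the rest. Subtract baselines, average a fixed window, and correct voltages for junction potential and series resistance. Fit smooth current-voltage curves. The resistant curve belongs to GABA, and control minus resistant belongs to glycine.

Compare their steepness at −60 mV. GABA's slope divided by both slopes added together estimates the conductance share your deletion would spare, before any compensation. Base the order on that.

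Labs disagree about these reversal shifts, so let your own zero crossings tell you whether they apply.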